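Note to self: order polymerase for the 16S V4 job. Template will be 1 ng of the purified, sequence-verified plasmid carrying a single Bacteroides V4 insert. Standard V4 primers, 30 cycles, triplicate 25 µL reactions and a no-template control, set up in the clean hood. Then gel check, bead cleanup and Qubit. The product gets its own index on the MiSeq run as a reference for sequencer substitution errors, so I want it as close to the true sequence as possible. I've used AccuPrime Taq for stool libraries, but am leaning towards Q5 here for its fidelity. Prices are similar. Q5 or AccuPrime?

One nanogram of a plasmid a few kilobases long is a few hundred million copies, all carrying the same insert. They go into the tube clean, without the inhibitors that can make stool DNA awkward, so whatever robustness AccuPrime offered for those libraries buys me little here.

In the first cycles the primers land on that single sequence. A proofreading enzyme can chew back or edit a mismatched primer end, which might shift representation in a mixed community, but I have no proportions to distort. Standard V4 primers use ordinary degenerate bases, so Q5's difficulty with inosine or uracil does not arise. Those degenerate positions come from the oligos whichever enzyme I use, and primer sequence is not part of the V4 region I would score.

With this much template, the reaction will plateau well before cycle 30. During the remaining cycles, partly extended strands can anneal to other products and finish on them. In a stool sample that makes chimeras, but here a strand switching partners finds the same sequence and rebuilds the same molecule. Thirty cycles is more than I need, though the late ones add few real doublings and so few new copying errors. Stray templates would struggle against so many plasmid copies, and the hood and no-template control already cover that possibility.

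What does survive to the flow cell is a base miscopied during amplification. That strand passes the gel, beads and Qubit unnoticed, seeds a cluster, and is read confidently as a substitution that I would blame on the MiSeq. This is the one difference between the enzymes that bears directly on my purpose. Q5's error rate is far below that of a Taq-based mix, and should leave the PCR contribution well under the sequencer's. Matching the stool protocol would matter if I wanted the error of that whole workflow, but I want the instrument's share.

With prices similar, I'll order Q5 and run the job as planned.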